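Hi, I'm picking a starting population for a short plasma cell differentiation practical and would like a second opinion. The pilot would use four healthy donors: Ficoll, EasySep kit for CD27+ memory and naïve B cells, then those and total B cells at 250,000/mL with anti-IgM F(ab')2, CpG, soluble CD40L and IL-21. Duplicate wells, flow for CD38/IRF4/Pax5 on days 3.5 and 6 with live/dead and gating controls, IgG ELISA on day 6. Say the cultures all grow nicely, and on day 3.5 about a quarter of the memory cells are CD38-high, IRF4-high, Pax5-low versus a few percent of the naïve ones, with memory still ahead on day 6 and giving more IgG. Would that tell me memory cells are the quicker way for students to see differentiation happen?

Blood plasmablasts are CD27-positive, so I did wonder whether some would come through with the memory cells and look like early differentiation. In healthy donors, though, they are only around one or two percent of B cells, perhaps a few percent after enrichment, and they survive poorly in culture. They couldn't plausibly make up a quarter of a growing population. Your pattern also fits memory cells' lower activation threshold and faster differentiation, and the day 6 lead agrees, although the extra IgG partly reflects their having already switched class. So yes, memory cells are the quicker choice, and day 3.5 should give students a clear CD38-high, IRF4-high, Pax5-low population.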